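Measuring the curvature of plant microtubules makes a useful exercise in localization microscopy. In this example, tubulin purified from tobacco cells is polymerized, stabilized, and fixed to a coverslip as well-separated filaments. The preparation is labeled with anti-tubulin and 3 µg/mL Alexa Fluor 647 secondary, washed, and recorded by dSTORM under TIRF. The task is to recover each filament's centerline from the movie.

Standard labeling is appropriate for this specimen. Drastic dilution of the secondary is intended for dense arrays inside whole roots, where deep illumination raises background and bundled filaments crowd the emitters. Here the filaments lie separately on glass, with no wall or overlying tissue, so dilution would mainly introduce gaps. Keep 3 µg/mL, fit individual blinks, correct drift, and pass a smooth curve along each filament. Laboratories differ on the best labeling density, so inspect the raw frames for isolated events and the reconstruction for continuity.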